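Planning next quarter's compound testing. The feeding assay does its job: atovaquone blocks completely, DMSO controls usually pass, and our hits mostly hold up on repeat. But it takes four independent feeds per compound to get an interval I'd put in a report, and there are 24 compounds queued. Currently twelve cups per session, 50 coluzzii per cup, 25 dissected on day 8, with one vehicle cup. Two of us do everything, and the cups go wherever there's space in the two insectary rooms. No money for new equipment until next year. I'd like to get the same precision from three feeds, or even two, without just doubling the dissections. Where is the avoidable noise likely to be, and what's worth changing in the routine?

I'd first fix the single vehicle cup and the scattered housing. Every estimate inherits that one cup's error, and room differences get counted as compound effects. Three feeds is realistic, but two would require halving the variance.

Run three vehicle cups and nine compounds, still dissecting 25 each. That cuts the sampling and cup variance of each comparison by about a third, and 24 compounds then take eight sessions rather than nine. Those sessions are full, so allow a ninth for repeats and room for periodic atovaquone checks.

Keep each session on one shelf in one room, with positions randomised. Match lighting too, since darkness around the feed can raise infection in coluzzii, making a compound in a brighter spot look like a blocker. Keep every cup dark for three hours beforehand, under foil while feeding, and in ventilated, lightproof cardboard boxes or blackout cloth for about 18 hours afterwards, then resume the normal cycle. Check that they stay humid and at 26 °C. The boost is uncertain in your colony, especially for morning feeds, so compare dark and lit vehicle cups over a few feeds before counting on it.

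Use females of a narrow age range, match DMSO throughout, confirm 37 °C at every feeder, and resuspend before each loading. Place vehicle cups early, middle and late, remove unfeds, and split each coded cup between both dissectors.

Fit a negative binomial mixed model with feed and cup effects, allowing compound effects to vary by feed. Compare interval widths after the first three sessions. If they haven't narrowed enough, drop clearly inactive compounds after two feeds, by a rule set beforehand, and save fourth feeds for borderline ones.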